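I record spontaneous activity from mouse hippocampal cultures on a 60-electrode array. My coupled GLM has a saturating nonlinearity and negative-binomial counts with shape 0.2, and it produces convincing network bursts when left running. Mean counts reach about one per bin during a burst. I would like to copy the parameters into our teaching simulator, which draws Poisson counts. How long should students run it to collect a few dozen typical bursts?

Expect plenty of bursts, but overly long ones. Negative-binomial noise mainly seems to end bursts: large counts add little at saturation, while runs of empty bins let excitation collapse. Poisson draws supply fewer empty bins. Very sparse bursting is what you should expect if you refit under Poisson instead.

Keep your parameters, draw g from Gamma(shape 0.2, scale 5) independently for every electrode and bin, and sample Poisson(gλ), where λ is the predicted mean. That restores your distribution exactly. The evidence for lengthening is only qualitative, so compare durations and intervals under both samplers.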